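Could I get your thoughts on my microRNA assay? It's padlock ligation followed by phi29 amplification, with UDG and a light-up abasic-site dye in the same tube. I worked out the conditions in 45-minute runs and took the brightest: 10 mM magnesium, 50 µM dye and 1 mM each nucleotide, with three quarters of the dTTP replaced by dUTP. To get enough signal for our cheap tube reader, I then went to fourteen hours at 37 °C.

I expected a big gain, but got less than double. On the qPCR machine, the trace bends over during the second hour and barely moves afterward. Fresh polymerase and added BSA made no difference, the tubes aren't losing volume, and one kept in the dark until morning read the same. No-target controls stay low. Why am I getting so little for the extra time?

My best bet is that 75% dUTP is far too much for fourteen hours. Picking the brightest 45-minute result selected for speed. High fractions lead for the first hour or two, but around 1% can finish brighter. The reason isn't settled, but crowded dyes can quench each other, and you may be running out of dye. You have 750 µM dUTP but only 50 µM dye, so incorporating and excising about 7% of the dUTP makes enough abasic sites to consume it all.

Compare 0, 0.5, 1, 2, 10 and 75% dUTP, keeping dUTP plus dTTP at 1 mM. Your padlock's optimum may differ, so subtract the dUTP-free control and choose at fourteen hours. Wider spacing may also reduce strand breakage.

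Meanwhile, split a plateaued reaction and add another 50 µM dye to one portion, nucleotides with equimolar magnesium to a second, UDG to a third and buffer to the last. Give a no-target control extra dye too, and follow them for an hour or two. A target-dependent rise with dye confirms a shortage. Then try 100 and 200 µM overnight, keeping solvent constant and watching for higher blanks or inhibition.

If nucleotides and magnesium help instead, synthesis has stalled through depletion or pyrophosphate buildup, so try including inorganic pyrophosphatase. If UDG helps, use more. I'd also run overnight at 30 °C, where phi29 lasts longer.

Check a microRNA dilution series before settling on conditions, because a dye-limited endpoint can make different target amounts look identical. If extra dye inhibits amplification, add it afterward, and if nothing raises the plateau, stop at two hours.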